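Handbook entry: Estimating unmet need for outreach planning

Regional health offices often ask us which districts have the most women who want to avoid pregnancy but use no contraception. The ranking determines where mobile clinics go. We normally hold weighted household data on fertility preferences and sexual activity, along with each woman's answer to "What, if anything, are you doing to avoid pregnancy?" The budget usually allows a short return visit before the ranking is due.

1. Verify nonuse before ranking districts. An open question can miss substantial modern use, so existing users get counted as having unmet need.
2. On returning, repeat the question for the past month, then describe and ask about every unmentioned method with every woman. Include implants and injectables, because naming them can double their reported use in some places.
3. Keep both sets of answers, and compute weighted modern-only (M), traditional-only (T) and combined (C) shares. Treat only withdrawal and periodic abstinence as traditional. Nonuse must fall by ΔM + ΔC + ΔT, which checks your coding.
4. Report both counting rules, since they can tell different stories. The modern gain, ΔM + ΔC, usually exceeds the traditional gain under most-effective-method coding, ΔT, and can rival the any-use gain, ΔT + ΔC.
5. Check each district separately, because evidence is mixed and your gains may be small. Query large increases through interviewer comparisons and insertion or injection dates, as prompted answers can overstate use.
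6. Recalculate unmet need from each woman's full answers, then rank. Uneven gains can reorder the districts.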